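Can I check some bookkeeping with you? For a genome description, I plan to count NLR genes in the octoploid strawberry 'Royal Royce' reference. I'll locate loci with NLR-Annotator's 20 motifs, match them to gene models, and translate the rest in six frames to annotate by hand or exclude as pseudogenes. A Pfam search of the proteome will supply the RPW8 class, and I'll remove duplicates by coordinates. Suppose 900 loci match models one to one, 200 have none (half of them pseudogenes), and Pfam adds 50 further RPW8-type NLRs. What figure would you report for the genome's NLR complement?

NLR-Annotator finds motif clusters in genomic sequence, so it picks up loci whether or not they have gene models, including pseudogenes. It can miss the divergent RPW8 class, which your Pfam search supplies. That gives you 900 loci with models, plus the 100 of the 200 unmatched loci that survive hand annotation, plus 50 RPW8-type genes. Those 50 are additional, and your coordinate check prevents anything being counted twice.

I'd report 1,050 predicted NLR genes, comprising 950 with existing models and 100 newly annotated, and list the 100 pseudogenes separately. State that this is the total for the octoploid assembly, with homoeologous copies counted individually.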